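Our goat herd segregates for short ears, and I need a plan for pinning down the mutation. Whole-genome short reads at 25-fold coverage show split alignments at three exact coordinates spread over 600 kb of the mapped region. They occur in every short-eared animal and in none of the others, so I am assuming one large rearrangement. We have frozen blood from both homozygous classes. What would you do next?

I would test all three coordinates independently. Even perfect association cannot locate a break, because reads from carrier DNA absent from the reference may gather on small repeats at normal sites.

Obtain long reads from long-range amplicons spanning each coordinate in both homozygous classes, expecting that some may be far longer than predicted. Sites matching the reference in carriers are probably unchanged. Build the differing allele into the reference and map the herd again. Consider the structure resolved only when all three pileups disappear, including those far from your edit.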